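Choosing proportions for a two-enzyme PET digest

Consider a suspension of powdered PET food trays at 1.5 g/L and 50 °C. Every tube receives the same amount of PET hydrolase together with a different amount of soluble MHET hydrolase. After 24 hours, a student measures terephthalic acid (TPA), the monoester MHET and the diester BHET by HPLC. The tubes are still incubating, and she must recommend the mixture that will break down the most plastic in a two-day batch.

Each point on such a dose curve reflects two effects that develop at different speeds. Free MHET hydrolase can obstruct depolymerization from the first hours, even when scarce, while its removal of inhibitory MHET matters only later. A curve that slopes downward at 24 hours, despite improving purity, may therefore have a central peak by 48.

The student should compare molar ratios of MHET hydrolase to PET hydrolase of 0, 1:6, 1:3, 1:2 and 1:1 at 12, 24, 36 and 48 hours, continuing while the gaps are closing. She calculates:

Conversion = 192.2 g/mol × moles of (TPA + MHET + BHET) / initial grams of PET.

Dividing by the single-enzyme conversion at the matching time exposes net interference as a value below one. TPA purity cannot show this. Her recommendation should rest on the two-day values and be confirmed in a new series.

This behavior has not been found consistently across laboratories, and it may change with the enzymes or solids loading. She can check her own system with inactive MHET hydrolase for interference, and with an MHET spike in single-enzyme tubes, subtracted from the products, for inhibition.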